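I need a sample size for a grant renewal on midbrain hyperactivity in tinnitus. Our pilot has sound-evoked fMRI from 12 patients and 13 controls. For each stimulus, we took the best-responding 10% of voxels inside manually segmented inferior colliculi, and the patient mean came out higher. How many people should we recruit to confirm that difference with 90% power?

Re-extract the pilot with an atlas outline before putting its effect into a power calculation. Manual segmentation can change patients' values more than controls', and the gap you plan to confirm might disappear with a template and a single voxel set. Recruiting more people would not remove that dependence.

Cross the two outlines, with manual ones drawn blind, against two selections: the top 10% per stimulus and the top 10% from an omnibus F-test. Add whole-mask means. Look hardest at changing the outline alone, since that appears to count most. Holding people and model constant, obtain each version's group difference Δ, confidence interval and pooled standard deviation s. Also test whether manual-minus-atlas values differ by group.

For 90% power at two-sided 5%, you need about n = 21 × s²/Δ² per group, so halving Δ quadruples recruitment. If the outlines agree, use a cautious estimate from their range. Otherwise, describe the pilot as method-dependent and power for the smallest worthwhile difference under a prespecified pipeline. Evidence on this sensitivity is sparse, and it neither favors templates nor supplies a standard discount.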